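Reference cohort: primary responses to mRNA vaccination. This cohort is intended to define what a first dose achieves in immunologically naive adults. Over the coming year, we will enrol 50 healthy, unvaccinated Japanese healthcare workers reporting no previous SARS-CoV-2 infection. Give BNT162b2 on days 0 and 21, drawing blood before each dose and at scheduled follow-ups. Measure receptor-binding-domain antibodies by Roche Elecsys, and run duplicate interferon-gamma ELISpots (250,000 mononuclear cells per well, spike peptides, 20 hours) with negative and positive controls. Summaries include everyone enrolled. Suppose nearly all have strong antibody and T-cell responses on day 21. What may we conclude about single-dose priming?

Naive status here rests on self-report alone. SARS-CoV-2 infection is often mild or unnoticed and has been widespread in Japan since Omicron, so a substantial share of unvaccinated healthcare workers enrolled now, possibly most, will have been infected without knowing it.

For those people, the first dose recalls existing memory. Their antibody levels can be roughly ten to a hundred times those of a primary response, with stronger T-cell responses too. Truly naive adults usually seroconvert by day 21, but at modest titres. Including everyone would therefore inflate the very quantity this cohort is meant to define, and nearly uniform strong responses are what widespread prior infection would produce.

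We cannot attribute this result to single-dose priming as it stands. Test the day 0 blood for receptor-binding-domain and nucleocapsid antibodies, using baseline ELISpots as supporting evidence, since antibodies can wane and T cells can cross-react with seasonal coronaviruses. Base the reference values on participants with no evidence of infection, report the others separately, and expect to screen well over 50 people.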